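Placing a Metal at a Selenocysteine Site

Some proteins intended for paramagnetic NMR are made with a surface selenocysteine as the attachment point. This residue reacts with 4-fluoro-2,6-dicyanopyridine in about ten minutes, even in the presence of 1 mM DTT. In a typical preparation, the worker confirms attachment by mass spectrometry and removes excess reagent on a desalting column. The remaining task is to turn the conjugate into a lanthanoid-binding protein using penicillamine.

Selenium speeds up attachment only. The subsequent condensations take place at the nitriles, and they still need both salt and concentrated aminothiol. Conditions borrowed from other cyanopyridine ligations, with a few millimolar reagent in plain buffer, can leave the nitriles untouched overnight. Even with salt, less than 100 mM aminothiol tends to yield a half-built site.

Equilibrate the desalting column in 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl, or add salt to material already collected. Prepare the reaction so that it retains those concentrations and contains 50 µM protein, 0.5 M penicillamine and 10 mM TCEP. Readjust the pH to 7.5 and allow half an hour at 25 °C.

Each penicillamine adds 132 Da, so the finished product is 264 Da heavier than the conjugate. Keep the salt present until that mass is confirmed. When conversion is partial, examine the NaCl and penicillamine concentrations before suspecting oxidation. The minimum salt requirement is not well established across proteins, so test any milder recipe with time courses at several levels of each component.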